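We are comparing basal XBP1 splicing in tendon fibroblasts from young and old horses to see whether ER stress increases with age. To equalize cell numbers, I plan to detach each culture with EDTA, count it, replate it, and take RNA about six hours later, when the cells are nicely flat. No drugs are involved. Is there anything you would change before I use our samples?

Spliced XBP1 in freshly plated cells can come from the plating itself. In MC3T3-E1 cells, this response accompanies spreading, occurs even without trypsin, tops out near six hours and is gone by 24. Your comparison could therefore mistake a difference in spreading for an effect of age on basal stress. Count and replate as planned, but leave the cells at least a day before taking RNA, keeping them subconfluent. Horse cells are untested, so confirm in both age groups that splicing has settled to the level of cultures undisturbed for about 48 hours.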